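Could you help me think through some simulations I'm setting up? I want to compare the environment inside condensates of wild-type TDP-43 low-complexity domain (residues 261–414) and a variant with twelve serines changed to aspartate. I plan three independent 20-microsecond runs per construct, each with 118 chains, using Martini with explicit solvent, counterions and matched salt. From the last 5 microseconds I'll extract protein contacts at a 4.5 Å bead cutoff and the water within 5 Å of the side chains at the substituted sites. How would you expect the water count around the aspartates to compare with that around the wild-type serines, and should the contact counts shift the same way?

The substitution adds twelve negative charges per chain to a domain with few charged residues. That favours hydration and makes chains repel one another, so the question is whether anything in the setup could hide or fake those effects.

The counterions do more than neutralize the box. Your variant carries 1,416 extra charges, requiring roughly one additional sodium per aspartate if you neutralize by adding cations. These ions will screen repulsion and can occupy positions otherwise filled by water. Reversing the result would take extensive bridging between chains, which is unlikely for monovalent ions at ordinary salt concentrations.

The water is also simplified, with each standard bead representing four molecules and no directional hydrogen bonds. However, Martini is parameterized largely on partitioning, so it captures the stronger preference of a charged side chain for water. The missing detail limits the numerical accuracy much more than the direction, though that also means some increased hydration is built into the model.

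Finally, the cutoffs select by bead size. Regular beads have their preferred separation near 5.3 Å, so 4.5 Å captures only close encounters, and 5 Å cuts through the first water shell. In Martini 3, aspartate also has a larger bead than serine, which could understate its water gain and exaggerate its local contact loss. This matters for the magnitude, but only twelve of 154 residues change, so contacts across the whole chain are much less affected. You can check it by recounting the same trajectories out to the first minimum of the radial distribution, roughly 6 to 7 Å.

I would expect more water around the aspartates, with protein contacts shifting the opposite way, particularly between chains near the substituted C-terminus. The variant should form a looser, wetter condensate and may shed some chains. Count interchain contacts separately, restrict the comparison to chains in the dense phase, and report the differences as semiquantitative.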